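When does a particle sizer stop measuring single particles? Purified lentiviral gene delivery vectors can cluster in ordinary buffer, probably through their envelope sugars, and then appear several times too large. Workers add serum to separate them and confirm dispersal independently. The general difficulty is that an instrument reports objects, however many units each contains.

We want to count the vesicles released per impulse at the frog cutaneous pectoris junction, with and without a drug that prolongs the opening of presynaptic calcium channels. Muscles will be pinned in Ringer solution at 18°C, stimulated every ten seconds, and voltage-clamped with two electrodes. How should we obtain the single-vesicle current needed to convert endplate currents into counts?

Everything here rests on a reference unit, measured under a treatment that might bring units together. A reference containing several is too big, and anything divided by it comes out too small. The obvious reference, the spontaneous miniature current, could be the counterpart of a vector cluster. If so, we would understate the drug's enhancement of release.

This is only a suspicion in frogs. In flies with overactive calcium channels, however, minis remain inflated, probably by multivesicular release, after tetrodotoxin or calcium removal has eliminated giant events. We have no dependable equivalent of serum, so we make coincidences rare instead.

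Lower calcium until about 80% of stimuli fail, titrating treated and untreated muscles separately, just as for different genotypes. Deliver about 500 stimuli well above threshold and plot the amplitudes. Use the first peak above failures as the single-vesicle current, checking that a further drop in calcium thins the larger responses without moving it.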